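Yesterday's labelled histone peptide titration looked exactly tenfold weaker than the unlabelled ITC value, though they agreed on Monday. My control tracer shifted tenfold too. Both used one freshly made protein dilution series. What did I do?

Most likely your protein series was ten times more dilute than you thought. Two tracers shifting by the same factor points to what they shared, and exactly tenfold suggests a slip at the top of the series.

- The likeliest slip is in the first dilution, such as 2 µL instead of 20 µL, or an extra intermediate step. Check your written volumes and remake it.
- You may have started from the wrong tube, such as a diluted working stock. Compare its label with Monday's.
- The concentration may be wrong on paper, through a misplaced decimal in the fitting sheet or confusion between 1 mm and 10 mm absorbance paths. Correct that and refit.

Check the spreadsheet first, then measure the A280 of the stock and any leftover top dilution without tracer, blanking against their buffer. A correct stock with a tenfold low top tube confirms a dilution error. If the top tube is too dilute to read, go straight to repeating the control tracer with a new series from Monday's stock.

If the concentrations are right and the shift persists, thaw a new aliquot and make fresh buffer, since inactive protein or excess salt could weaken both interactions.

For the repeat, keep transfers at 5 µL or more and save some of the top dilution until you've fitted the data. Monday's agreement suggests your labelled peptide is fine.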